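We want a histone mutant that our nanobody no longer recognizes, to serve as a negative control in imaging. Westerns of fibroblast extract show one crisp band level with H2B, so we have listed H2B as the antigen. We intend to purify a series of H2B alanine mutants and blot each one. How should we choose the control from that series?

Before making mutants, blot H2A plus H2B and H3 plus H4 alongside equal loads of each histone alone. The reasoning starts with your band: its position reports mobility, closely migrating histones overlap, and overlapping partners likely reassemble when SDS departs. Thus the antigen could be the H2A–H2B heterodimer. In that case even wild-type H2B would be blank, making your screen uninformative.

Confirm any pair-only signal by overlaying soluble partner on blotted subunits and by ELISA of dimers versus monomers. If it holds, screen mutations in both histones within dimers, choosing one that loses binding but still assembles.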